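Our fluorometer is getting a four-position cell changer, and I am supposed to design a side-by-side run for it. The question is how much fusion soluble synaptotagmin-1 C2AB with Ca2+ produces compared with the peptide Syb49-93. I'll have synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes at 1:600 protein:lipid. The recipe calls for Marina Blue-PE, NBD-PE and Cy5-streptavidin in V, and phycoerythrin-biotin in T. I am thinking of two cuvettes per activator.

Those second cuvettes should hold reversed labeling. Duplicates would agree nicely while hiding the fact that, with either activator, moving the probes to the other liposomes lowers both signals. With C2AB the lipid drop is sharp. With Syb49-93, even the usual labeling gives very little content mixing despite strong lipid mixing. Placement matters little with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together, but neither of my reactions has that set.

First, I'll make four batches. Two follow the recipe. The others are T with both lipid dyes and Cy5-streptavidin, and V with phycoerythrin-biotin. I'll match size, protein content and probe loading between orientations.

Second, I'll give each activator one cuvette per orientation. Each gets V and T at 0.25 mM lipid apiece, plus 5 µM external unlabeled streptavidin so that leakage doesn't count as content mixing.

Third, I'll read both signals on every cycle of the changer and finish with detergent to scale the lipid traces. Lipid mixing by itself won't establish fusion.

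Fourth, I'll calibrate FRET in V and T membranes from our working 1.5% of each dye down to 0.5%. The curves should be comparable, ruling out unequal FRET efficiency. At 1.5%, a complete round of fusion gives only about a fifth of the detergent signal.

Fifth, I'll compare the orientations for each activator against batch variability, and remake the liposomes if they differ.

Perhaps basic residues on the T SNAREs draw anionic dyes out of V membranes without fusion, but that is speculation, and my plan doesn't depend on it. The comparison will show the asymmetry without removing it or telling me which orientation to believe.

If both signals agree and content mixing confirms fusion, one calibrated orientation will do for that activator. If the gap comes back in the fresh preparation, I'll report both and take neither as the extent of fusion.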